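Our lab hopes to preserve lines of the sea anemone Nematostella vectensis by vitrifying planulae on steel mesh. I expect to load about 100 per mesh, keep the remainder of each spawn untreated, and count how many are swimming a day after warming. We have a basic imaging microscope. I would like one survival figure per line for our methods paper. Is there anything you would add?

Add a size check. Larvae of the coral Lobactis scutaria emerge from mesh vitrification swimming normally with only a third to a half of their usual volume, probably as fragments that each get counted. That may or may not extend to your anemone.

Count well-formed, directional swimmers at 24 hours. Take calibrated photographs of them and age-matched untreated siblings, fit ellipses, and use V = (4/3)πb²c, where b and c are the long and short semi-axes. Compare histograms and medians. If volumes agree, score survival normally. If yours are smaller, publish swimmers recovered per larva loaded with their relative volume.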